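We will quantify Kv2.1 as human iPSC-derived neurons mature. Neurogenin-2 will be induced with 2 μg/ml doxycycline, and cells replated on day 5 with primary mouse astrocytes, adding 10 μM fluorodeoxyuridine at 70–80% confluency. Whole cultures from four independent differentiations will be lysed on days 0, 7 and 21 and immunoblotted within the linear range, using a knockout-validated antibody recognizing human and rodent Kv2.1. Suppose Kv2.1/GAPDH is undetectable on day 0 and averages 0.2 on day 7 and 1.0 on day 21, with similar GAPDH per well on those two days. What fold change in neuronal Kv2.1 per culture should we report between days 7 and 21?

We will report an approximately fivefold increase in neuronal Kv2.1 per culture between days 7 and 21. The normalized signal rises from 0.2 to 1.0, and because GAPDH per well is similar and the blots are in the linear range, that ratio carries over to the amount per culture.

The antibody would also detect mouse Kv2.1, so could the astrocytes account for the rise? They would have to make a substantial amount of the channel and increase it sharply over those two weeks. Kv2.1 is predominantly neuronal, however, and cultured astrocytes express little by comparison. They are also present on both days, with their division curbed by fluorodeoxyuridine. Any small, steady contribution would add to both readings and make fivefold a slight underestimate.

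We will calculate the day 21 to day 7 ratio within each of the four differentiations and give the geometric mean with its confidence interval. Day 0 will be listed as undetectable, with no fold change calculated from it. The result will be read as accumulation of Kv2.1 as the neurons mature.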